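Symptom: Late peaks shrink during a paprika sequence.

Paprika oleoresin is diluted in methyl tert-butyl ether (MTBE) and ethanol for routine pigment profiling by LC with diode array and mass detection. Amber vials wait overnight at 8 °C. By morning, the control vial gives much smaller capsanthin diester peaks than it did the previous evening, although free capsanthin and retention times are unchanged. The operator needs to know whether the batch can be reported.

Likely cause: The diesters are coming out of solution in the cold, probably as crystals. MTBE does not guarantee solubility, and cooling further to stop supposed degradation can deepen the loss. Withhold the batch, because later samples may read far too low.

Check: Look at the 450 nm trace. If it falls along with the mass signal, the ion source is unlikely to be responsible. Let the control reach room temperature, mix it, and inject again. Restored peaks support precipitation.

Fix: Raise the tray to 20 °C and rerun fresh dilutions, protected from oxidation with 0.1–0.2% butylated hydroxytoluene. If peaks still shrink, dilute further or increase MTBE as far as peak shape tolerates. Save the temperature in the instrument method so that a previous user's setting cannot carry over.

Verify: This advice is extrapolated from zeaxanthin dipalmitate, so confirm it for paprika. Inject your strongest sample every hour from loading through a full sequence length. Fit area against hours for each pigment. Percent hourly drift, 100 × slope / intercept, should be near zero.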